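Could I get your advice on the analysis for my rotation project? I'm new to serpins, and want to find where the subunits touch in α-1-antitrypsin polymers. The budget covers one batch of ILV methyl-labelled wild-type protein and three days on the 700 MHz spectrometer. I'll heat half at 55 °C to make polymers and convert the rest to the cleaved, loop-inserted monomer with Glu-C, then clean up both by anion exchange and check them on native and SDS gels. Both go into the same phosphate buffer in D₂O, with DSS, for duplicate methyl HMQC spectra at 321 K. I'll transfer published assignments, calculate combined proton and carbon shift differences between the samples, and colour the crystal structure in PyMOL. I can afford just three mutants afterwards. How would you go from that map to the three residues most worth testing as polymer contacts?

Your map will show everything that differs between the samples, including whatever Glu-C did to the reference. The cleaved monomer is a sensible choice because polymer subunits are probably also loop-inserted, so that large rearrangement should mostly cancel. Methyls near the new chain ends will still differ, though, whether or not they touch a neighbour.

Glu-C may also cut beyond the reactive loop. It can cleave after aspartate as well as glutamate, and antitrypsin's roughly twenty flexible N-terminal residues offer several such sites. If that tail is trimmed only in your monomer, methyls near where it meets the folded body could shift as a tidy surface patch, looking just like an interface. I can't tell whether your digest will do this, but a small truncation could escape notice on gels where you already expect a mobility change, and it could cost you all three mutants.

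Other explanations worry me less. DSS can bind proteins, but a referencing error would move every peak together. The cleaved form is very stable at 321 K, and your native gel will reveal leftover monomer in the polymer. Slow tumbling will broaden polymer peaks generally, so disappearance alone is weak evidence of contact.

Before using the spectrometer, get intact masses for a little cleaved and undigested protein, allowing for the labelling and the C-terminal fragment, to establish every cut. Then ask whether those cuts leave the same inserted strand that a polymer subunit has. Glu-C should cut after the glutamate at P5, leaving the strand four residues shorter than cleavage at P1 would. Packing around the base of sheet A could therefore differ without any subunit touching there, and a distance cutoff might not remove the effect.

Its size and the remedy are experimental findings, on limited evidence, that the sequence cannot give you. The shifts can reach a few tenths of a ppm, whereas protein cut at P1–P1′ by chymotrypsin tends to match heat-induced polymer closely.

Make your reference with chymotrypsin instead, at about 1:1.5 protease to antitrypsin by moles, overnight at 37 °C. Quench it and isolate free cleaved protein by anion exchange. Much is lost as covalent complex, so pilot a small portion and confirm the cut by mass. Choose three exposed residues only from reproducible clusters that appear against this reference, away from any cut ends. If none remain, save your mutants.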